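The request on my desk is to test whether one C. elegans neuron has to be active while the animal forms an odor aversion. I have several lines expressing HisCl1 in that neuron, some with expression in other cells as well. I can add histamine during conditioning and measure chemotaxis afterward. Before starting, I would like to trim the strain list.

I must keep a broad line on that list. Silencing my neuron alone could leave learning intact, through compensation or weak inhibition, and give me a false negative. If a broad line loses learning on histamine, I will express sense and antisense HisCl1 RNA in my neuron from a second promoter and ask whether learning reappears. A parallel GFP knockdown will check that only this cell is spared. Recovery would place my neuron in the required circuit, even if the narrowest line learns perfectly, though it would not name the partners.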